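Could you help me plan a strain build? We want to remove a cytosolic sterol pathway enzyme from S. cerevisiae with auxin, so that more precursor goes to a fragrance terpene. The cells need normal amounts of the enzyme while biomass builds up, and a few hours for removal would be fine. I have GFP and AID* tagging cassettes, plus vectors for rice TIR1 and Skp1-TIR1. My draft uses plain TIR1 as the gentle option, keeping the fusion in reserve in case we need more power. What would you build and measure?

Build around Skp1-TIR1, because in budding yeast it is likely to be the gentler receptor. Easier ligase assembly and its success in fission yeast suggest otherwise, but here plain TIR1 acts faster and removes roughly a third of the target before any auxin is added. The fusion keeps the baseline nearly intact and needs two to three hours, which suits you.

1. Express each receptor from the same medium-strength promoter, since strong expression encourages degradation without auxin.

2. Put GFP and AID* on a terminus the enzyme does not need. Consider capping the degron's outer end with Cup1, as in N-terminal Cup1-AID*, to reduce basal loss. Do not assume another cap will do, as Sod1 can ruin the signal.

3. Make that identical construct with the fusion, with plain TIR1 and with no receptor. Using background-subtracted fluorescence F without auxin, calculate leak = 1 − F(receptor)/F(no receptor).

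4. Add 1 mM NAA in early log phase and follow F(t)/F(0) for several hours, because cytosolic targets clear more slowly than nuclear ones. Treat the receptor-free strain too, since NAA can dim even stable GFP. Keep the least leaky design that meets your deadline.

5. Compare tagged and untagged strains without auxin for enzyme abundance and terpene output. A tag can disturb an enzyme even with the fusion, and healthy growth does not rule that out.

6. Try induction before and after the diauxic shift. Removing a competing enzyme tends to work best early, but if removal arrests growth before your production pathway is on, the titre can fall sharply.

The receptor ranking rests on GFP reporters under a narrow set of conditions, and its mechanism is unknown. Treat these sizes as approximate, and let steps 3 and 4 settle the choice for your enzyme.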